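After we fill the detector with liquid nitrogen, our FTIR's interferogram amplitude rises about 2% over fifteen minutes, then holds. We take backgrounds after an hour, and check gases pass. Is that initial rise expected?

Yes, that is normal for a liquid-nitrogen-cooled detector such as an MCT. The element gets cold enough to work within a few minutes, but its mount, cold shield and the rest of the dewar take longer to settle. Its response depends on temperature, and slight contraction can shift its position in the beam, so a 2% change that levels off after fifteen minutes is unremarkable.

Your routine already deals with it. Absorbance is calculated against the background, so what matters is that the response stays the same between background and sample. By the time you take yours, the signal has been steady for about 45 minutes, and the passing check gases confirm that the measurement is sound. There is nothing to fix.

If you ever want to start sooner, thirty minutes would probably do, provided the source and gas cell are already at temperature and the purge has settled. You can confirm that in one morning:

1. Fill the detector as usual and take a background at thirty minutes.
2. Keep zero gas flowing and collect spectra against that background for the next half hour. The 100% line should be as flat and steady as it normally is.
3. Run your check gas against the same background, and adopt the shorter wait if it meets your usual tolerance.

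It is also useful to note the settled amplitude each day, along with roughly how long a fill lasts. A shrinking hold time, a sweating dewar or a growing ice band near 3250 cm⁻¹ is the usual sign that the dewar vacuum needs attention. On long days, top up between runs, allow fifteen minutes or so, and take a fresh background before carrying on.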